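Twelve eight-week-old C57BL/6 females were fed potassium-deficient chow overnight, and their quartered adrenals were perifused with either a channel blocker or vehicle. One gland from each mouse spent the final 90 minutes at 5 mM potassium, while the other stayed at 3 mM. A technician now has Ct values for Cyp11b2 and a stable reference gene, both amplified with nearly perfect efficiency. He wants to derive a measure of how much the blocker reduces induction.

Inhibition can be measured only if the tissue would otherwise respond. That premise is doubtful for male mouse fragments, which on limited evidence show no induction under this stimulus. These glands came from females, where an approximate doubling is expected, so the ordinary relative expression calculation applies.

1. **Relate cycles to starting material.** Each PCR cycle doubles the product. A sample starting with N copies reaches a threshold T when N × 2^Ct = T. Hence N is proportional to 2^(−Ct).

2. **Remove differences in input.** The amount of tissue and RNA recovered affects target and reference alike. Their ratio is therefore proportional to 2^(−ΔCt), where ΔCt is the Cyp11b2 Ct minus the reference Ct.

3. **Remove each animal's baseline.** The gland held at 3 mM estimates what its partner would have expressed without stimulation. Dividing the stimulated ratio by the resting ratio gives 2^(−ΔΔCt), where ΔΔCt = ΔCt at 5 mM − ΔCt at 3 mM. Each mouse supplies one such value, however many pieces its glands were cut into.

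4. **Locate the uninhibited response.** A doubling brings the threshold one cycle earlier, so the vehicle mean should lie near −1. The technician should confirm this as a routine check. Complete inhibition would move the blocker mean to about zero.

5. **Form the treatment contrast.** Let D be the mean ΔΔCt with blocker minus the mean with vehicle. Then 2^(−D) is the ratio of the groups' geometric mean fold changes. A positive D means that induction was reduced.

6. **Attach the uncertainty.** Multiplicative variation in expression becomes additive in cycles, so compare the animals' ΔΔCt values with a two-sample t test. Transform the confidence limits for D in the same way as D itself.

The technician can apply these steps to the data he has and read the result in the usual way, with no change of animals or stimulus.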